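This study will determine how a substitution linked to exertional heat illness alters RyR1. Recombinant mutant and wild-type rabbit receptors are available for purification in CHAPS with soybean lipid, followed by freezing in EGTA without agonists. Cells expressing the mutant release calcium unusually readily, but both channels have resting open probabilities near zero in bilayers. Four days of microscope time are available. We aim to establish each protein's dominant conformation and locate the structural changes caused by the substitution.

We will treat the preparation as a possible activator. CHAPS with lipid can favor opening enough to overcome weakened closed-state contacts while leaving wild type shut. Predicting from resting recordings could therefore get the mutant's dominant state wrong.

1. We will first record both channels with 2 mM ATP at 40 nM free calcium. Mild stimulation exposes differences that are invisible when neither channel opens. Much higher mutant activity will lead us to plan for a possible open majority.

2. Both proteins will receive identical detergent, lipid, buffer, grid support and processing. Every mutant fraction will be interpreted against this control. A closed wild type will not count as evidence that the conditions are neutral.

3. We will classify pilot data and assign states by inner helix positions and gate radius, since an open pore can sit beneath an intermediate cytosolic shell.

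4. The full collection will comprise N/(p × f) micrographs, with N the particles required, p the usable particles per micrograph and f the fraction in the rarest desired state. The mutant will receive extra time because it may resolve less well.

5. If a needed state is missing, we will try calcium-free calmodulin with both proteins, keeping the support unchanged. It may shift them differently, and a usable closed mutant class may still not emerge.

6. We will compare closed with closed and open with open, so that gating motion is not attributed to the substitution. A minority closed class will be retained because it may show the largest differences.

7. We will check that open fractions follow the same order as stimulated bilayer activities, without requiring numerical agreement. They will not be reported as physiological open probabilities.

Support for this expectation comes from a single mutation, and detergent is the probable cause but has not been isolated. Our paired pilot will establish whether the expectation applies here.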